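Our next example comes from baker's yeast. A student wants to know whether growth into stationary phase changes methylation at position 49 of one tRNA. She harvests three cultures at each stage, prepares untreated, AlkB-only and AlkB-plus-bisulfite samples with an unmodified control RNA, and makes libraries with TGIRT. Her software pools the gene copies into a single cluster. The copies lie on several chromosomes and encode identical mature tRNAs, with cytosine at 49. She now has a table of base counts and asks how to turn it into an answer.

Whenever you hear that tRNA genes have been pooled, ask what each one encodes at the position of interest. If some have C and others U, a modified uridine can be read as C and counted as methylation. The usual suspect is acp3U around position 20, which survives AlkB and is often miscopied by TGIRT.

Now recall that her copies encode identical mature tRNAs. Every transcript starts with a cytosine at 49, so that source of false signal is absent. Pooling simply gives her more reads of the same molecule, and the standard calculation is the right one.

She begins by confirming that bisulfite worked. Nearly all the cytosines in her unmodified control should have become T in the reads, and whatever remains gives her a background rate for each library.

Next she looks at position 49 in the two libraries made without bisulfite. She expects C in both, since m5C does not disturb base pairing.

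Then she takes the bisulfite counts and divides the number of Cs by the number of Cs plus Ts. That is her estimate of the methylated fraction. She does this for each culture, noting the read depth, and applies no adjustment for gene copies.

After that, she checks the surrounding sequence. Position 49 lies in a stem, and stems can resist conversion, so a long run of retained Cs would worry her. Retention confined to the established sites at 48–50, with the other stem cytosines converted, is what real methylation should look like.

Finally, she compares the three growing cultures with the three stationary ones, treating cultures as the replicates, and reports the difference with its uncertainty. Provided conversion was similarly good at both stages, she can read a clear change in retention as a change in m5C at position 49.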